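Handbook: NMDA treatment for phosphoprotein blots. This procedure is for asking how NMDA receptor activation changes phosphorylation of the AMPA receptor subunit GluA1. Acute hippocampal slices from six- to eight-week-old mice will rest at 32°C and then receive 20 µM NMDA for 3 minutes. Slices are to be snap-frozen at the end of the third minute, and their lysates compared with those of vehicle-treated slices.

In recordings that continue after this dose, some neurons never repolarize, which is why we end those pulses with the antagonist APV. These slices are frozen as the pulse ends, so there is no recovery period in which cells could fail or be selected out.

1. Use the usual bath solution, since no cell has to last beyond treatment.
2. Stagger the slices so that each gets exactly 3 minutes.
3. Handle vehicle slices identically, because handling can affect phosphorylation.
4. Freeze directly, without APV, to capture the intended time point.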